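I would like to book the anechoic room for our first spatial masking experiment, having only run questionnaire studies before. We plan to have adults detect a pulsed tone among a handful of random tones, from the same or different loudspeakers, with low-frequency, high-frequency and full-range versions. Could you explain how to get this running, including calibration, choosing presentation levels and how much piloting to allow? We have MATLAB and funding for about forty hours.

Ask the room's manager for an induction and any working scripts, and check ethics approval covers your sound levels. I'd budget four hours for setup, six for piloting on three people, and thirty for twelve listeners, including audiograms and practice.

Put matched loudspeakers at 0 and 90 degrees, at ear height about 1.5 m away, driven through a multichannel interface with Audio Toolbox or PsychPortAudio. With a calibrated microphone at the head position, equalise each speaker and measure tone levels. Lock the gains and check daily.

Start with four masker tones at 55 dB SPL each, redrawn every burst, using eight 60 ms bursts with 10 ms ramps. Exclude maskers within a third of an octave of the target. Try 0.2 to 1.5 kHz, 2 to 12 kHz and the full range. Match the restricted bands' octave widths approximately, because crowding affects masking, and test both of their targets, say 0.6 and 5 kHz, in the full range.

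Use two-interval, two-down one-up tracks with feedback, starting at 70 dB SPL, with 4 then 2 dB steps and an 80 dB cap. Collect quiet thresholds and three tracks per condition in counterbalanced order, allowing four minutes each.

Pilot every range, allowing for thresholds roughly 20 dB higher in the restricted bands, where the target is harder to pick out. Look for co-located thresholds at least 20 dB above quiet but clear of the cap. Full-range thresholds may sit near quiet, leaving little masking for separation to remove, so calculate spatial release against each range's own co-located threshold. Expect large individual differences, and ask listeners to keep facing forward.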